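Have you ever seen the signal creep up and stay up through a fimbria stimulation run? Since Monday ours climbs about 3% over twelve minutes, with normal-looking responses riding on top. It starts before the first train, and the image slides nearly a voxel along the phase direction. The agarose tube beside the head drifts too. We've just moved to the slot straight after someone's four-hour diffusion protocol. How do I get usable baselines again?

This is almost certainly scanner drift as the gradients and shims cool after the diffusion run. The changing field slides EPI along the phase direction, and the drifting agarose and onset before stimulation point away from biology.

1. Confirm it by running your sequence on a phantom, once after diffusion and once first thing in the morning, logging centre frequency. If both drift equally, ask the engineer to check cooling and RF stability.
2. Swap slots if you can. Otherwise, allow 30 to 60 minutes for cooling before sedating the rat, then run 10 to 15 minutes of dummy EPI until the tube's signal levels off.
3. Shim after settling, reset the frequency before every run, and enable navigator or frequency drift correction if available.
4. Record two minutes of baseline at each end to anchor the drift fit.

This week's data are probably salvageable. Realign first, then include a linear or quadratic drift term alongside the stimulus regressors, and measure each response against its own pre-train baseline. The smoothed tube signal is an alternative regressor, but sample its centre, because edge voxels turn displacement into large intensity changes.

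If the corrected tube trace and rest periods are flat, keep the train responses, but don't interpret slow baseline changes from those runs.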